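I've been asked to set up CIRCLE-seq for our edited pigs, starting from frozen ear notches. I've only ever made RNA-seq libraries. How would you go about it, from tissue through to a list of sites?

Follow Lazzarotto and colleagues (2018, Nature Protocols), practicing on spare DNA first.

1. Extract about 25 µg per prep by overnight proteinase K digestion, RNase treatment and salting out. Prefer unedited parental tissue, since edited sites may resist cutting.
2. Shear to 300 bp, ligate hairpin adapters, exonuclease-treat, open the ends and circularize.
3. Digest remaining linear DNA. Recovering only a few hundred nanograms is normal.
4. Cut 125 ng per guide with Cas9, including a no-Cas9 control.
5. A-tail, ligate adapters and amplify, much as for RNA-seq.
6. Sequence about five million 150 bp pairs each, and run the circleseq pipeline against Sscrofa11.1. Your target should rank highly.
7. Check candidates in the edited pigs by amplicon sequencing.

If DNA or circles run short, try enzymatic fragmentation (KAPA HyperPlus, in EDTA-free buffer) before collecting more tissue. It can recover far more circles than sonication, so about 4 µg per reaction may suffice, but check your yield in a pilot. Alternatively, CHANGE-seq needs about 5 µg.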